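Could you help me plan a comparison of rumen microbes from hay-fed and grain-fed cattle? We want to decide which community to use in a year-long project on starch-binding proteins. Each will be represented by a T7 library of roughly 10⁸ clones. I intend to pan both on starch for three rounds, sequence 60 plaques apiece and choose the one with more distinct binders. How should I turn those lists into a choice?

Sixty plaques after only three rounds, from libraries that large, could give you two empty lists even if both contain good binders. On mucin, a fucose-binding T7 clone at one in 10⁸ takes six or more rounds to reach about 10%. The rate on starch isn't established, although eight rounds does recover real starch binders from a metagenomic library.

Start by diluting a known starch binder into insertless phage at several ratios, including one in 10⁸. Use your planned protocol and note, by plaque PCR each round, when it reaches about 10%. If it never emerges, review coating, washing and elution first.

Then give both libraries at least six rounds, even if the control is fast. Sequence recurring inserts and test the purified proteins for binding.

Don't treat the resulting lists as a census. A few clones typically dominate by round eight, and whether others get lost on the way isn't established. Run eight rounds on each, more if the control needs them, and choose the library whose confirmed binders best suit your project.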